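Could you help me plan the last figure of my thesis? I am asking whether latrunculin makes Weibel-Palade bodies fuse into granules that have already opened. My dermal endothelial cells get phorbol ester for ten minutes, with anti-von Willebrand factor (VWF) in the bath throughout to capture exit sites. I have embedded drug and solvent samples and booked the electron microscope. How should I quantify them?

Prepare two more samples first, drug and solvent stimulated without antibody. Bath antibody traps VWF, and although it does little alone, it can multiply cumulative fusion when actin is also disrupted. Your solvent control cannot reveal that.

Fix all four conditions and label external VWF with antibody and 10 nm gold, without permeabilising. In serial sections, score the fraction of fused granules clearly touching another, as a proxy for fusion. Drug minus solvent without antibody is your answer. The same difference with antibody, minus that answer, is the interaction.

Do not argue from long-lived openings. Cytochalasin alone keeps granules open for minutes without increasing cumulative fusion. Evidence is limited, so your new samples must show whether latrunculin behaves likewise.

An antibody-dependent rise probably means that retained cargo stalls clathrin-mediated retrieval. Follow it up by counting attached coated buds and separately testing Dynasore (25 µM, 15 minutes beforehand) and AP-2 depletion, verifying blocked transferrin uptake. Finally, check fusion order by filming fluorescent VWF without antibody, expecting lower estimates because emptied granules vanish.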